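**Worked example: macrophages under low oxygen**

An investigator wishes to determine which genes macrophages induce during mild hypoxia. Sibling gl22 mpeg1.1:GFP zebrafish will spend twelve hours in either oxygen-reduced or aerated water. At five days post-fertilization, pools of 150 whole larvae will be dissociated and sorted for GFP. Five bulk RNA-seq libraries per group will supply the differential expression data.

As drafted, the experiment profiles a mixed population. Cells with metaphocyte, neutrophil, NK-like, dendritic-like and skin/collagen signatures accompany macrophages through this gate. Were hypoxia to alter their recovery, their genes could appear induced or repressed in macrophages, and extra replicates would not remove the error.

The investigator should therefore estimate purity at both oxygen levels before committing to libraries. Sorted cells are mounted and hybridized with HCR probes already confirmed in intact larvae, beside a no-probe control. One channel detects *mfap4*, and another detects *cldnh*, *mpx*, *eomesa*, *gata3*, *hepacam2* and *col1a2* together. Cells lit only in the first channel must make up a prespecified proportion, such as 95%, in each group.

After a shortfall, the first refinement to attempt is selection of live singlets carrying both GFP and a red *mfap4* reporter. Its effects on purity and subset coverage are uncertain, so the count is repeated and the GFP-only fraction is examined for missed macrophages.

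A passing sort goes forward with fixed gates, and its libraries are monitored for the same markers. Without one, the investigator should answer the question by single-cell sequencing.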